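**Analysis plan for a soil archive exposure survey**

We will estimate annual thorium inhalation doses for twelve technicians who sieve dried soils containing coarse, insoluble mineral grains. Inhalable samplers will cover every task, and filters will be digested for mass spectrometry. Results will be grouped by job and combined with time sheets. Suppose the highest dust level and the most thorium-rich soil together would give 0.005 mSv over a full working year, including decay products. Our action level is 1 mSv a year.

Doses will be assigned from air sampling. In workers heavily exposed to coarse, insoluble thorium-bearing dust, bioassay can imply intakes several times the job-group air estimate, and it is not established which is correct. That warrants a cross-check when doses approach several mSv a year and the signal should be detectable.

Our upper estimate is 0.005 mSv. Even a fivefold error would give only 0.025 mSv, one fortieth of the action level, so the discrepancy could not alter any decision.

For each job, we will calculate the arithmetic mean activity concentration, since a geometric mean would understate cumulative intake. We will review any group whose geometric standard deviation reaches 2.5. Intake will equal the mean concentration multiplied by hours worked and 1.2 m³/h for light work. The appropriate inhalation dose coefficient will convert this to dose. Digested filters need no correction for alpha self-absorption.

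We will report these doses as calculated, with no added multiplier, and will not collect urine or measure lung burdens.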